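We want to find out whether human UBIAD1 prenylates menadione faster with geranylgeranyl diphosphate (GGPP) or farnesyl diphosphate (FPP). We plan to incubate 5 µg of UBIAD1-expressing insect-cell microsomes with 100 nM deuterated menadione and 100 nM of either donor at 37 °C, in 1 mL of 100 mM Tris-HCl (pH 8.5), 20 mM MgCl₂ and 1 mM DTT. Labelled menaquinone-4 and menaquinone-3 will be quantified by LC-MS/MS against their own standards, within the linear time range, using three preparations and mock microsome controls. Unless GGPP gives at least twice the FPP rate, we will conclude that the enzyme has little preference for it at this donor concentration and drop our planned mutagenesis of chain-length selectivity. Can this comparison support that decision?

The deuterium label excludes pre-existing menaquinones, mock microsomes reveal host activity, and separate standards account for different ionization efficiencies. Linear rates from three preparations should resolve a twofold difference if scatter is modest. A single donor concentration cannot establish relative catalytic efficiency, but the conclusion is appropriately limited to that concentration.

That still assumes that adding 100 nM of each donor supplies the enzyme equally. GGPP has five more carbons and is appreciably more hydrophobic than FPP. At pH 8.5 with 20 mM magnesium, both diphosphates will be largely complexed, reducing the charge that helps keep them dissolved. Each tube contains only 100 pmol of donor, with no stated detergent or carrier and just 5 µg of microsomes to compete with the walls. Still, precipitation is unlikely at 100 nM, and ordinary careful handling should limit sticking. The magnesium deserves attention for another reason: this enzyme family uses it to bind and activate the diphosphate. Even with both donors fully available, the comparison assumes that 20 mM suits their reactions equally, and nothing in the plan tests that.

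One cannot work out from the structures which donor would benefit. It is an empirical matter, and with microsomal UBIAD1 the usual pattern is that menaquinone-4 formation is greatest without added magnesium and declines as it rises, whereas menaquinone-3 formation climbs up to about 30 mM. Why is uncertain, and findings vary between laboratories, since purified enzyme can be stimulated even with GGPP. If the pattern holds here, the buffer handicaps GGPP and helps FPP, giving linear, reproducible rates that could wrongly cancel the project.

As planned, then, the comparison cannot justify abandoning the mutagenesis. Titrate MgCl₂ separately for the two donors, using 0, 0.1, 1, 10 and 30 mM, and examine their ratio in matched buffers as well as at their respective best concentrations. Give up the work only if GGPP falls short of twofold throughout, including with none added.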